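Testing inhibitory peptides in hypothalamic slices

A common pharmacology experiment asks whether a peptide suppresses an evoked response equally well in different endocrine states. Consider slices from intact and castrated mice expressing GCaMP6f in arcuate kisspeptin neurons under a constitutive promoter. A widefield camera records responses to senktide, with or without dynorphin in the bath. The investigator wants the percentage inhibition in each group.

Illumination must be established in both groups, using senktide alone as the strongest stimulus. Castration can raise resting fluorescence in these cells severalfold without an evident gain in indicator protein or more frequent baseline events. The promoter therefore offers no assurance of equal brightness. Light chosen for intact tissue may drive uninhibited responses in castrated tissue beyond the camera's limit, making dynorphin appear less effective.

When no common intensity gives both clear events and unclipped peaks, leave gain and exposure unchanged and vary the light until baseline histograms agree. Initially, nine tenths of the pixels should lie below roughly 30% of full scale. Measure the power used, verify that peaks remain in range, and compare bleaching.

Calculate each response as R = (peak fluorescence − F0)/F0, with F0 the resting level. Percentage inhibition is 100 × (1 − R with dynorphin/R without dynorphin). Comparisons of R between groups need caution because their denominators differ.

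The brightening has little independent confirmation. Check its size locally by imaging both groups at identical, nonsaturating settings.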